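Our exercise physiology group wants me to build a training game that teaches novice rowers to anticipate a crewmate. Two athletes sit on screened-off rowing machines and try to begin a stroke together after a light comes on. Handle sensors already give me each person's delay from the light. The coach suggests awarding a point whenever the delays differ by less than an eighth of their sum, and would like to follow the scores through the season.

How would I win this with the least thought? I would pull the instant I saw the light and let my partner do likewise. Our reaction times would often be close enough, and we would collect points without learning anything about each other.

So early strokes need a tighter margin. For each delay RT, in seconds, I will calculate A = (exp(RT) − 1)/2.5 under 1.6 s, switching to A = RT thereafter. The actual difference between delays must be less than (A1 + A2)/8. The briefing will say, "Start together, and think about your timing beforehand. Going quickly makes this harder." The formula and switching point stay private. I will allow 5 s to plan, time out at 6 s, and penalize jumped or missed starts.

Support from other labs is mixed, and these constants may not suit rowing. I will have some crews race and others coordinate, then smoothly tighten the fast end if racing scores as well. Long waits still buy generous margins, so the coach should see raw gaps beside the points.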